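An entomologist would naturally assume that a dormant beetle which won't fly when tossed has lost flight. Yet some darkling beetles that ignore tossing take off from a wet tile ringed by water, probably because they now have something to escape. An ability can go unseen when nothing prompts its use.

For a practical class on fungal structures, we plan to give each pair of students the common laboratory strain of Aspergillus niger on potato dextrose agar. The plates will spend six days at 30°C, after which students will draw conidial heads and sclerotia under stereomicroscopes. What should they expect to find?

Here again, one unchallenging setting is trusted to reveal a whole repertoire, so anything needing a prompt will be overlooked.

| Beetle | Fungus |
|---|---|
| Tossing | Ordinary agar |
| No takeoff | Essentially no sclerotia |
| "It cannot fly" | "It makes only conidia" |

The students will find conidial heads and underestimate the strain.

The match stops short of mechanism, since nobody knows why the fungal remedy works. Learn it as a fact: Triton X-100 induces abundant sclerotia, but only on suitable media. Potato dextrose agar supports induction, whereas minimal and complete media do not. For the standard method, give each pair an extra plate of malt extract agar with 1% (v/v) Triton, spread with 25–100 conidia. After six days at 30°C, have them search the colony margins.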